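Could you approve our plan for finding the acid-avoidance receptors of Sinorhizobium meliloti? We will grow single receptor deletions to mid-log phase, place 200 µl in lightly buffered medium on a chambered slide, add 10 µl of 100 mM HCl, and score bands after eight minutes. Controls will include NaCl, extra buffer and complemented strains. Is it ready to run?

Not yet. You are disabling components individually and recording only where the cells end up. Whenever something else can produce that ending, the missing component gets too little credit. Non-replicating HIV particles, for instance, can make DNA without their usual stabiliser if only gently opened, possibly because remaining membrane does its job. In your cells, a second receptor could keep the band forming and hide a true sensor.

A missing band could mislead you too. Your dose comes to 4.8 mM acid throughout the chamber. In Helicobacter pylori, a mutant that fails such a test can flee local acid at least as well as wild type, probably because the test reflects life in acidified medium. I can only suspect this in your species, but none of your controls separates background pH from the gradient.

Titrate fresh and spent medium to see what 4.8 mM does. For assigning receptors, switch to a microinjection needle supplying 25–100 mM HCl at around 0.4 picolitres per minute, which should leave bulk pH alone. Take three or more movies per strain, covering the first thirty seconds, and test combined deletions before dismissing any receptor.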